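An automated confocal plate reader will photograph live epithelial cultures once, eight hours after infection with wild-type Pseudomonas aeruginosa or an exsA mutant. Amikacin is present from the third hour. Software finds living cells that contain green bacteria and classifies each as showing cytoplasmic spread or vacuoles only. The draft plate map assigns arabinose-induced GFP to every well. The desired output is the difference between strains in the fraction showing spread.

Let w and m be the fractions of invaded cells showing spread for undisturbed wild type and mutant. The target is D = w − m.

Inducing the GFP plasmid can reduce type III secretion, so wild type retains only a proportion k of its spread. The mutant stays vacuolar, with m near zero either way. The instrument therefore returns kw − m, which falls short of D by (1 − k)w. The shared treatment does not cancel, because only one strain has spread to lose. Adding wells cannot help.

To remove k, remove induction from wild type and label it with GFP driven by a type III secretion promoter. The mutant cannot activate that promoter, so it alone keeps inducible GFP and receives 1% L-arabinose at 3.5 hours.

Now consider the denominator. If C cells show spread, V contain only vacuolar bacteria with some fluorescing, and U contain only reporter-negative bacteria, the reporter gives C/(C + V), whereas w = C/(C + V + U). Report this higher value as describing expressing bacteria, or estimate U by inside/outside antibody staining of parallel fixed wells.

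No general k is known, since the evidence involves one background and construct. Pilot wild type with both labels.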